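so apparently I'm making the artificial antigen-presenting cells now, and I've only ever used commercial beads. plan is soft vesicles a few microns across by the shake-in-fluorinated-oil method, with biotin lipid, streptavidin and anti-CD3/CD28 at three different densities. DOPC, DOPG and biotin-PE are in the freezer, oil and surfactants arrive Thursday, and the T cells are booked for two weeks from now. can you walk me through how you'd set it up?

I'd make one vesicle batch and set the three densities by antibody titration, so size and softness stay constant. Start with DOPC/DOPG/biotin-PE at 78/20/2 mol%, plus a trace of fluorescent lipid. Dry it, hydrate and extrude at 100 nm, then dilute to about 2 mM lipid in buffer with 10 mM MgCl2, matched to your medium's osmolality.

Vortex 100 µL with 200 µL of oil containing about 1.4 wt% PEG fluorosurfactant and 10 mM Krytox acid, which works with magnesium to draw lipid to the interface. Try a few Krytox levels from 2.5 to 10 mM, and mix harder if the droplets are too big. Leave overnight at 4 °C, remove the clear oil underneath, add 100 µL of matched buffer, then gently add 100 µL of perfluorooctanol. Once the emulsion clears, collect the top layer and wash by centrifugation, trying 10,000 g for 15 minutes.

This method can lose more DOPC than DOPG, possibly into the oil, roughly doubling the PG fraction and making the surface more negative. The shift is uncertain at your size, and biotin-PE may change too. If you need about 20% PG in the product, also try 90/8/2, though yield may fall. Compare the starting and finished lipids by LC-MS and adjust the mix, or use zeta potential against extruded standards as a rough check before coating.

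Add the vesicles to a severalfold molar excess of streptavidin over exposed biotin, since too little bridges them into clumps. Wash twice, split, and add biotinylated anti-CD3 and anti-CD28 at 1:1, starting at 0.1, 1 and 10 µg/mL total for 30 minutes. Wash again, count, and confirm three distinct levels by flow with a fluorescent secondary. If they overlap, make separate batches with 0.02, 0.2 and 2% biotin, saturate each and recheck by flow. If release yields stay poor, gentle hydration is simpler, though sizes vary more.

Use the first week to practise release and the second for coating and an overnight test in complete medium. Coat the real batch the day before. Start with one and three vesicles per T cell, alongside your usual beads, streptavidin-only vesicles and unstimulated cells. Read CD69 at 24 hours, then CD25 and proliferation on day three or four.

Order the perfluorooctanol, streptavidin and azide-free biotinylated antibodies today if you haven't, and check that your biotin-PE has a cap or PEG spacer, which improves streptavidin binding.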